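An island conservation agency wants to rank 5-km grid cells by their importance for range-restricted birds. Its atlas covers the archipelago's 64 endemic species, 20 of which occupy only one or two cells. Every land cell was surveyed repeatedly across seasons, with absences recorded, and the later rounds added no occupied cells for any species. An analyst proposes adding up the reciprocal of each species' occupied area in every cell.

**When would this weighting mislead?** It misleads when many ranges are merely buffers around one or two records from patchy collecting. Those areas are usually too small, so visited sites become false hotspots. Broad-scale maps of that kind call for 1/(A + c), with c starting near 60,000 km² and tuned until isolated specks fade while real centers persist.

**Does that apply to the 20 narrowly distributed birds?** It does not. Observers searched every land cell repeatedly, recorded absences and stopped finding additional occupied cells. These birds have small mapped ranges because they live in few places, and their large weights express exactly what the agency wants to measure.

**How should the analyst proceed?** She should use plain 1/A as proposed. She calculates each species' occupied area A, sums the reciprocals for the species in each cell, and ranks the cells. Adding a large constant would give a bird confined to one ridge nearly the same weight as one found throughout the islands, hiding real differences in rarity.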